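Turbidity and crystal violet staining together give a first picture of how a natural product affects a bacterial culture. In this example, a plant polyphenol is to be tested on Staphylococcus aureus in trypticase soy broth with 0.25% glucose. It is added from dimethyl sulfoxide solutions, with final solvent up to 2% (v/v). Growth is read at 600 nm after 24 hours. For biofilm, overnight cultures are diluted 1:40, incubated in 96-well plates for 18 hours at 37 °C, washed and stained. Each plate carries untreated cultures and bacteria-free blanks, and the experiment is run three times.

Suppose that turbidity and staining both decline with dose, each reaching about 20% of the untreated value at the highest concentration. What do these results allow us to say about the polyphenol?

The comparison is with untreated cultures, so the highest dose differs from its control by 2% dimethyl sulfoxide as well as by the polyphenol. For the solvent to explain the result, it would have to remove about four-fifths of the growth by itself. Staphylococcus aureus tolerates 2% well in rich broth, usually with at most a modest loss of final density, and suppression on this scale takes several times that concentration. A solvent-matched control would refine the percentages, but it is very unlikely to change the conclusion.

We can therefore say that the polyphenol inhibits growth in a dose-dependent way, lowering the 24-hour turbidity by about 80% at the highest concentration, and that less biofilm accumulates in its presence. The concentration giving half the untreated turbidity lies within the tested range and can be estimated from the curve. Since some growth remains, the minimum inhibitory concentration, defined by the absence of visible growth, has not been reached.

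The two measurements fall to the same extent, which is what we would expect if fewer bacteria simply leave less material on the plastic. No separate action on adhesion or matrix production is needed to explain the staining. Such an action would show itself as a loss of biofilm at doses that leave growth largely intact. The fair description is a growth inhibitor that reduces biofilm formation in proportion under these conditions.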